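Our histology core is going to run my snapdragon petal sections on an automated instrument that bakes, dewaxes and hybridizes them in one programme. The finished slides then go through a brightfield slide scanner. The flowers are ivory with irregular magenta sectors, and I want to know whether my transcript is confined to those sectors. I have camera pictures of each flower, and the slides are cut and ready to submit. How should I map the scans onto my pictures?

Ask the core to scan the slides before the run too, unstained and still in wax. Snapdragon magenta can survive embedding and disappear only during dewaxing and later processing, so each section may show its own sectors. Check those scans before releasing the slides, because you cannot repeat them. Afterwards, align each pair of scans on veins and cell outlines, which avoids matching curved petals to shrunken slices. Evidence for retention is only qualitative, so try one slide first, and use your camera pictures if its colour is missing or smeared.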